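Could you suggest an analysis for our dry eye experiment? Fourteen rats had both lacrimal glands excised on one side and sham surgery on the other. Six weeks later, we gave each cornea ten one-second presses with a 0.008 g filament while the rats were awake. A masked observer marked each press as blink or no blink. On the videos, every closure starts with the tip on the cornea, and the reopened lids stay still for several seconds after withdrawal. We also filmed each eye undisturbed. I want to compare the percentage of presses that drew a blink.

Your percentage is the right measure. A simple blink tally misleads when eyes also blink just after the filament comes off. That can happen a week after gland excision, when frequent release blinks may hide a weak response to pressure and even suggest hypersensitivity. In your recordings, however, every closure starts during contact and none follows withdrawal. Your tally already measures the pressure response, so you can use the observer's marks as they stand.

1. Keep the sides coded while you confirm which presses were valid. Apply the same rule to all eyes, excluding, for example, touches that struck a lid or missed the central cornea. Keep presses in which the blink itself knocked the filament away.
2. Calculate 100 × presses with a blink / valid presses for each eye. Count each press once, however many blinks it drew.
3. Look at the sham values. A response to roughly half the presses leaves room to detect a change in either direction, whereas values near the top of the scale could conceal an increase.
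4. Sample one-second windows from the undisturbed footage and find the percentage containing a blink on each side. Dry eyes blink more spontaneously, and this shows how much of the response could be coincidence.
5. Subtract the sham score from the excision score within each rat. Plot the pairs, and report the mean difference with its confidence interval and a suitable paired test. Your sample size is fourteen, because repeated presses on one animal are not independent.

If the excision side responds more often, beyond what background blinking explains, report increased mechanical sensitivity at this force at six weeks. If it responds less often, report reduced sensitivity. In your methods, give the force and hold time, and state that all counted blinks began during contact.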